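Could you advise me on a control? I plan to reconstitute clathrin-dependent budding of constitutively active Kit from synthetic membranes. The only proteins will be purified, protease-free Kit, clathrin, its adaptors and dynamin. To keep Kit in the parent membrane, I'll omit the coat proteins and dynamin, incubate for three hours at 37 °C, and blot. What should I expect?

You are removing one mechanism and counting on nothing taking its place. That fails when a system has something to fall back on, as when a protein loses a methyl contact on DNA yet binds nearly as well, probably by rearranging its grip.

In mast cells, Kit denied clathrin can be degraded within three hours, apparently after raft-mediated entry. Experience varies between labs, so in cells you would check the mature band with 50 µM Pitstop 2, with and without 1 µg/mL filipin to close that second route.

But such a detour needs other uptake machinery, and destruction needs lysosomes or proteases. Your control contains just Kit and membrane. Expect the receptor to stay where you put it, at about the input amount, and run the control as planned, without filipin.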